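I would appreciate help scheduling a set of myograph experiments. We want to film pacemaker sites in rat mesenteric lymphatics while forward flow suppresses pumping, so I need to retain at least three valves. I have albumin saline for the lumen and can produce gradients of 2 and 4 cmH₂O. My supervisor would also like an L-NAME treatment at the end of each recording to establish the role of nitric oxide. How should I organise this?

Most people would perfuse with plain albumin saline and add the blocker afterwards. However, healthy segments this long usually keep pumping unchanged, probably because shear is too low, leaving nothing to block. Plan two groups instead.

For filming, put 1 mM L-arginine in the 0.5% albumin saline throughout the tubing, pipettes and lumen. Most long segments then lose both frequency and amplitude during flow. Describe this as an enhanced response.

Use resistance-matched pipettes with tips about 100 µm in outer diameter. Equilibrate for 45–60 minutes at 3 cmH₂O and 37°C, and record under albumin-free superfusion. Give two minutes each at inlet/outlet settings of 3/3, 4/2 and 5/1. Back at 3/3, require at least 75% of starting amplitude within ten minutes.

For mechanism, take fresh two-valve segments without arginine, and test flow before and after 20–30 minutes in 100 µM L-NAME. In the filming group, arginine would compete with the blocker, so persistent inhibition would not show independence from nitric oxide.

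This advice rests on little evidence, so try a few vessels on your rig first.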